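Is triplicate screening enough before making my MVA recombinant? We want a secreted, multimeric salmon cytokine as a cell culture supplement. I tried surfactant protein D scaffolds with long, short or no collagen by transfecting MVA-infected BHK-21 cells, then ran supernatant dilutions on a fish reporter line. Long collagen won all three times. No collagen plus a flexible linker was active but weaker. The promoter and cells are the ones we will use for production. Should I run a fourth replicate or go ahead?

Put that effort into a second virus. Make the long-collagen and collagen-free linker recombinants at the same time.

Your triplicates establish which plasmid works best in infected cells. However, the signal is roughly protein concentration times activity per molecule, and concentration can change when the cassette enters the genome. Insertion usually helps, but collagen-containing SP-D fusions can drop enough to finish well behind a collagen-free one. Matching the promoter and cells doesn't protect you. Short collagen is a poor sole backup because both collagen designs might fail together.

Sequence and titre the two stocks, then infect BHK-21 cells in parallel at one multiplicity and collect at one time. Find the dilution of each supernatant that gives the same unsaturated reporter response, including your old samples for reference. Keep the recombinant that consistently tolerates more dilution, after checking that it grows like empty MVA.

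This behaviour is known only for one partner in Copenhagen vaccinia, and its cause is unsettled. Your favourite may still win, but building both lets you find out without losing another construction cycle.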